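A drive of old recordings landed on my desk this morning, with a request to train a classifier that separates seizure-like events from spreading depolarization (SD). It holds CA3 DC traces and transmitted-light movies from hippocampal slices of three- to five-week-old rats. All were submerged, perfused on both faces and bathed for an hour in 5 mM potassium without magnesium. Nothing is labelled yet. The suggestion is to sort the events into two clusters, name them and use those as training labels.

Submerged rat slices in this solution produce almost no spontaneous SD, while roughly three in four produce seizure-like events. Neither young animals nor perfusion from below overcomes that. My archive probably contains just one of the two classes, so forcing two clusters would teach the classifier to call large seizures SD.

I need real positives first. I will request mouse recordings on the same rig, where about 80% of slices should oblige. The lower flow path must stay open, or that falls to about 20%. Mice also supply seizure-like events, so the model can learn both classes without merely learning species.

I will label by hand, ignoring the opening bursts, which look alike. In mice, SD means roughly −3 mV and a 13–18% brightening that travels at 3–4 mm/min. A seizure-like event means roughly −0.7 mV and a nearly simultaneous 2–4% brightening. Those guides come from a single laboratory, so our own distributions will set the cutoffs.

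The rat archive then becomes a false-alarm test, in which I inspect the movie behind every SD call.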